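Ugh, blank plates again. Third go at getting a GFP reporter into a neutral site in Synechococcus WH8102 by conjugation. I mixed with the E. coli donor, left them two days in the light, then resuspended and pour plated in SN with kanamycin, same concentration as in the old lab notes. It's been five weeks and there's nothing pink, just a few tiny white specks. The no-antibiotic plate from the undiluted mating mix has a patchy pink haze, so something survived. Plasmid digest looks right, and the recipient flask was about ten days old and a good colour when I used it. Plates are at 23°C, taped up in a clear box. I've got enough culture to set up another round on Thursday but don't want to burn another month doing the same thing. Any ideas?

I suspect poor plating survival, since an undiluted, unselected mating should turn solidly pink. The specks are probably E. coli. For Thursday:

- Use 0.3% low-melting agarose in SN, cooled to about 30°C, because heat and agar impurities kill WH8102. Add 1 mM pyruvate against peroxide.
- Use exponentially growing cells, and start plates at about 10 µmol photons/m²/s.
- Confirm the donor carries its transfer and helper functions, which your digest won't show.
- Check that kanamycin is around 25 µg/mL, and include a known replicating plasmid.

Plate unselected dilutions before and after mating. If both fail, blame plating; if only the second fails, blame mating conditions. If both grow but the control plasmid gives nothing, suspect transfer or selection. As insurance, recover half the mix in liquid for two days, then add kanamycin.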